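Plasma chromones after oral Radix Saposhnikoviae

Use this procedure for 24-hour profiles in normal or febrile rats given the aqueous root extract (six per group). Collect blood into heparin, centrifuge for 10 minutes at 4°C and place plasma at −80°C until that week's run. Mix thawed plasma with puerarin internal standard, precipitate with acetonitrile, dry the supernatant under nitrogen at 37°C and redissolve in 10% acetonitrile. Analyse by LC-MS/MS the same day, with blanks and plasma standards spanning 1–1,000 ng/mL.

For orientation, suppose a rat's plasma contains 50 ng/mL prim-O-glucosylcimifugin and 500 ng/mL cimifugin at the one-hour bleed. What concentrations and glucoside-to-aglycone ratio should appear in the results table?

The instrument responds to ions with a chosen precursor mass, fragment mass and retention time, and converts their signal relative to puerarin into concentration using the plasma standards. One possible false signal comes from the glucoside losing its sugar in the ion source and appearing as cimifugin. However, the more polar glucoside normally elutes earlier on a reversed-phase column, so a sample containing no cimifugin would show that signal only at the glucoside's retention time. Even complete conversion of 50 ng/mL would supply only about 33 ng/mL of cimifugin. With neither compound present, the traces should resemble blank plasma.

Residual plasma components could hide signal by suppressing ionisation. Standards prepared in plasma experience much the same suppression and extraction losses, so these largely cancel. Fever changes plasma proteins, but most are removed by precipitation, and a large difference in response is unlikely.

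Breakdown before analysis would lower the readings, and glucoside hydrolysis would particularly affect the ratio. Halving that ratio would require nearly half the glucoside to be cleaved. Yet this conversion is mainly carried out by intestinal and bacterial glucosidases, and plasma has little such activity. Rat plasma is rich in esterases, but neither compound is an ester. Cold separation, a few days at −80°C and one thaw offer little opportunity for reaction, and drying at 37°C comes after the enzymes have been precipitated. With same-day analysis, losses should fall within ordinary assay error.

The table should show about 50 ng/mL prim-O-glucosylcimifugin and 500 ng/mL cimifugin, allowing roughly 15% for analytical variation. Both lie within the calibration range, and identically processed standards make a further dilution correction unnecessary. The glucoside-to-aglycone ratio is about 0.10 by mass, or 1:10, equivalent to about 0.065 on a molar basis.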